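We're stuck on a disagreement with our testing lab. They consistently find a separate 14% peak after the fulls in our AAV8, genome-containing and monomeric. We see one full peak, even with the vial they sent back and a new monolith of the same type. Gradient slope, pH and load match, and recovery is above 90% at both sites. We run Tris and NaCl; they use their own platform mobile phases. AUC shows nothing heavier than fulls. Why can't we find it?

The likeliest reason is that their mobile phases contain magnesium and yours don't. Some full AAV8 capsids expose the negatively charged VP1-unique region (VP1u). On a quaternary amine monolith, these can form a separate late peak with 10 mM MgCl2 but largely merge with the main peak without it. Matching slope and pH doesn't match selectivity, which also depends on the eluting salt and buffer ion. The returned vial and new column largely exclude sample and column differences, and your recovery argues against losing that much on the column. A charge variant, whether VP1u-exposed or deamidated, would be monomeric, contain a genome and sediment with fulls, so AUC would miss it.

The second possibility is that their conditions create the peak. A low-salt diluent, a chelator or a long autosampler wait at high pH could alter some capsids or partly expose their DNA. The fix then is a gentler diluent and prompt, cold injection. Less likely, extra mixing volume or a different column temperature on your system is blurring the separation.

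The quickest test is to ask about magnesium and add 10 mM MgCl2 to both your mobile phases, leaving it out of the diluent to keep load conductivity low. The customary 2 mM may not suffice. If that fails, get bottles of their mobile phases and diluent, which they may supply even if the recipe is proprietary, and run their exact method while they run yours. If the peak follows the buffers, it is chemistry. If it stays with the site, compare sample preparation, temperature, tubing and detection.

Then have them collect both peaks, dilute to loading conductivity and reinject each separately. A preexisting variant should return at its own position while the main peak stays clean. If the main peak generates another 14%, the method is making it or the forms interconvert. Inject their late fraction on your original method too, where elution with your fulls would demonstrate coelution. If you can't get their buffers, screen bis-tris propane with sodium acetate or tetramethylammonium chloride, at 2, 5 and 10 mM magnesium.

If the variant is real, compare the fractions by VP1u antibody binding to intact capsids, peptide mapping and potency per vg after buffer exchange, since it may be less active, and adopt the resolving method. Until then, I wouldn't treat your single peak as evidence of homogeneity.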